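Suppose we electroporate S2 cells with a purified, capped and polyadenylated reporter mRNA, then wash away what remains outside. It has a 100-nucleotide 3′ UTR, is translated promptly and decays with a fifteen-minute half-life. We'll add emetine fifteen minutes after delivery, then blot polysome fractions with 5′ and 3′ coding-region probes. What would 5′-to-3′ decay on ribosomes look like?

Best answer: Poor size resolution often spoils these blots, but your UTR is too short to disguise a substantial truncation.

Looking for transient products beside their parent molecule also raises the question of resupply. With a reporter gene, transcription keeps restoring the intact pool and dwarfs the fragments, so one normally interrupts it before freezing ribosomes. Your cells have no reporter gene. They receive one batch of RNA, which will have aged a half-life when emetine arrives, and a transcription inhibitor would have no reporter synthesis to stop.

Proceed with emetine alone, at 100 µg/mL for ten minutes. The signature to look for is shortened RNA in polysome fractions that hybridizes only to the 3′ probe, beneath surviving full-length RNA detected by both.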